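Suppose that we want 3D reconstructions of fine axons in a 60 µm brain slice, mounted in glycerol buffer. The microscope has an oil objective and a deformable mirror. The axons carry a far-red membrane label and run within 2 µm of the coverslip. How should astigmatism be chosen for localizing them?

A thick specimen raises the question of whether a shape-to-height calibration will transfer from the glass. Refractive mismatch builds aberration along the light path, and its uncorrected portion can weaken the encoding. Tens of micrometres into tissue, higher-order spherical aberration rounds astigmatic spots and compresses z, so the amplitude must be raised to values found by simulation.

That effect requires substantial tissue between objective and molecule. These axons have at most 2 µm, and the rest of the slice lies beyond them.

The ordinary procedure therefore applies. Correct the aberrations, add the amplitude that works at the coverslip, and record width difference against z on beads. Use that same amplitude and curve for all the axons.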